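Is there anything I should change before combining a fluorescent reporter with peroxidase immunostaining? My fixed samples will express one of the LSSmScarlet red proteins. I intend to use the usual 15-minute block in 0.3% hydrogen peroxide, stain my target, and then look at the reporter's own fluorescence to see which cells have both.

Test that block first. It wipes out the fluorescence of purified LSSmScarlet, LSSmScarlet2 and LSSmScarlet3 in buffer. Fixed samples might lose less, but you could still miss labelled cells.

Image two spares, block one, and leave the other in buffer equally long. Wash and reimage the same cells at identical settings. Compare cell counts and background-subtracted intensity, after divided by before.

If they match, keep the block and confirm once through the whole stain. If peroxide loses more, first try a far-red dye-conjugated secondary without peroxide, or image the reporter before blocking.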